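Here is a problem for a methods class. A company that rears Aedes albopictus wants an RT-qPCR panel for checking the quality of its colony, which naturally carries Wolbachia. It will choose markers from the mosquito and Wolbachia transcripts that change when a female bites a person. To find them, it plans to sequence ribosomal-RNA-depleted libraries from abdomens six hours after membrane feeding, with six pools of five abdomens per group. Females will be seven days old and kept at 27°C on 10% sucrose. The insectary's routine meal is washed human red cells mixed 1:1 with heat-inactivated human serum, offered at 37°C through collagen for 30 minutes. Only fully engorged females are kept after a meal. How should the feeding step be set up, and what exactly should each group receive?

The obvious design compares your routine meal with sucrose alone, but the markers are meant to reflect biting a person, so we should ask what that comparison could miss.

Variation in meal size is largely handled by keeping only fully engorged females. Age and temperature are fixed, and ribosomal depletion retains Wolbachia messages, provided it covers both mosquito and bacterial ribosomal RNA. Collagen lacks the cues of living skin, but six hours later the abdomen should be responding mainly to what was swallowed.

That leaves the meal itself. Red cells and serum supply protein, haem and distension, so they should trigger the main digestive and egg-producing responses. However, washing removes most platelets and many white cells, serum lacks fibrinogen, and heating inactivates complement. Ingested blood components can remain active in the midgut for a time, so their absence could alter immune and stress transcripts, and possibly Wolbachia's response. That is a risk rather than a demonstrated difference, but the meal's being routine does nothing to exclude it.

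I would therefore give the fed group fresh, unwashed, unheated whole human blood from screened, consenting donors, drawn that day. Anticoagulate it with hirudin, which largely preserves complement, whereas EDTA and citrate bind the ions complement needs. Offer it through collagen at 37°C for 30 minutes and keep fully engorged females.

The control group should be seven-day-old females from the same cohort, given no blood but handled identically beside a warmed feeder they cannot reach. Remove sucrose from both groups for the same overnight period and restore it afterwards. Hold both at 27°C and collect them together six hours later, as six pools of five abdomens each.

As one precaution, use a different donor for each fed pool, so that markers do not depend on one person's blood. I confidently expect strong digestive and yolk-protein responses, but am much less sure that Wolbachia transcripts will change detectably by six hours.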